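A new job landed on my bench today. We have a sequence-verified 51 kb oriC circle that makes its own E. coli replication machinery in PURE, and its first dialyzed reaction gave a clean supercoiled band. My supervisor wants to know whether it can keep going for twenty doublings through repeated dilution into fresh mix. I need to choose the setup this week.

I will try bulk transfers with 8% (w/v) dextran 200,000 in the reaction and outer buffer every round. Going straight to droplets would assume that smaller, faster circles are inevitable. They probably arise when large circles break and rejoin, so curbing their formation can suffice even with shared proteins. I will follow the full-length supercoiled band and any lower bands beside a dextran-free series for at least three rounds. Twenty doublings is a reasonable target, although the evidence is narrow and I cannot count on dextran to clear competitors already present.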